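Attach a few kilobases of target sequence to a green fluorescent reporter, and an effective silencing RNA may leave the cells surprisingly bright. Possibly the reporter is still translated after being cut far downstream. The remaining light reflects the construct's layout as well as the RNA's potency.

Psychologists meet something similar when they count choices of the worse-paying option as exploration. Reverse the payoffs, and creatures of habit score highly simply by staying put. In neither field will more replicates help, because an extra influence is built into the number. Users of our behaviour suite should consider this before enlarging a study.

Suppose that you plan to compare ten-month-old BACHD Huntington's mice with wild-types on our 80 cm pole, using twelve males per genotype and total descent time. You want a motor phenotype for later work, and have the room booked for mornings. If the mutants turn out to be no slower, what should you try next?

Total time is open to extra influences too. In place of insert length or habit, the candidates are sliding, inadequate braking and a rush to get off the pole, all still untested. Any of them could cancel or outweigh slowing, leading you to abandon a cohort that really is impaired.

Before ordering more animals, look for a difference in the opposite direction. BACHD mice can be faster than wild-types from 2 to 12 months while doing worse on the rotarod. Experience elsewhere is mixed, so verify this on our equipment with two-sided tests. Film descents, separate starting and turning from total time, and log slides and falls. Reanalyse controlled descents alone, listing exclusions by genotype. Then compare with rotarod performance, beam slips and grip strength divided by body weight. If quick descents accompany deficits there, carry those measures forward as your primary endpoints.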